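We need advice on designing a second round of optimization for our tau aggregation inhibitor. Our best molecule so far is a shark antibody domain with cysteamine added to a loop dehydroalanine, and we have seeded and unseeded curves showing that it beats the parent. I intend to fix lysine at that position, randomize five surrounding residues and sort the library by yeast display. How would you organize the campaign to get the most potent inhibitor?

Hold the library order until you know that lysine preserves your advantage. I would assume it does not, and it could even inactivate the domain. Your hit is a mixture of alpha-carbon epimers, possibly with a rearranged loop, while yeast will display an all-L protein that never underwent those reactions. You could spend months optimizing around a residue that contributes nothing. Such failures are thinly documented and unexplained, so let your own protein decide.

First, express the single lysine mutant and subject a portion to the complete chemistry as a treatment control. Measure both portions against the parent and the hit across one shared concentration range.

Next, compare their effects on nucleation using unseeded fits, and on elongation using about 30% preformed seeds. Fix lysine in the library only if its potency curve and mechanism match the hit's.

Meanwhile, optimize chemically from the cysteine precursor. Try close relatives of cysteamine, such as its dimethylated analogue, checking inhibition and melting temperature for each. This retains the route that produced your gain. Reassay larger preparations, since identical masses can conceal different epimer ratios.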